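Cleavage trims only about 5–10 kDa from amyloid precursor protein, so the secreted piece and the intact protein almost coincide on a brain blot. An antibody to a domain they share reads both as secreted. My general note is that related molecules can travel together, and telling them apart takes an independent property.

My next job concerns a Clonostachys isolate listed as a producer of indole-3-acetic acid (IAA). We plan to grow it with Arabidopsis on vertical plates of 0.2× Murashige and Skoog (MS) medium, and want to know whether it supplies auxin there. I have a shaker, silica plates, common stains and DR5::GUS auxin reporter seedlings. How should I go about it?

Any extract will be a mixture, and a plate will report only how far things move. Neighbours of IAA could inflate its spot as intact protein inflates that band, or account for the spot entirely. I'd then claim auxin without grounds. Lacking a specific antibody, I need chemical and biological evidence.

Trichoderma gives another warning: its known producers can stimulate lateral roots on dilute MS yet yield no detectable IAA in it, even with tryptophan. The cause is unknown, and Clonostachys may differ. I'll therefore culture it in both liquid MS and potato dextrose broth, with and without 10 mM tryptophan, alongside uninoculated controls. I'll stain with van Urk and Salkowski reagents and call a spot probable IAA only if position and colour match and tryptophan boosts it. Finally, I'll test each extract on reporter seedlings for 24 hours.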